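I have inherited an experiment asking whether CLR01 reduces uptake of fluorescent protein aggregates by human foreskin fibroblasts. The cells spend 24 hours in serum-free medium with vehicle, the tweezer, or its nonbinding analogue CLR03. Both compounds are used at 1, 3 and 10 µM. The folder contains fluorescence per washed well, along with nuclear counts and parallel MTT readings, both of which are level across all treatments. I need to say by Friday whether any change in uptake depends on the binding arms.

The highest CLR03 concentration is 10 µM, and the cells at that dose match vehicle in both number and metabolism. That settles which comparison I can use.

I would hesitate over a series reaching 25 or 50 µM. Under these culture conditions, CLR03 can reduce viability above about 16.7 µM even though CLR01 remains tolerated. Damaged control wells would then fluoresce less and conceal part of a specific effect. That boundary rests on little evidence, but my doses fall below it, and the plate's own health checks agree.

I will therefore do the ordinary matched analysis. I will subtract background, divide each reading by its plate's vehicle mean, and compare the compounds at 1, 3 and 10 µM. Inhibition relative to the control is one minus the ratio of the CLR01 signal to the CLR03 signal. I will estimate uncertainty across independent repeats.

If uptake falls with CLR01 while CLR03 stays near vehicle, I will report support for a role of the arms. All three pairs stay in the analysis.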